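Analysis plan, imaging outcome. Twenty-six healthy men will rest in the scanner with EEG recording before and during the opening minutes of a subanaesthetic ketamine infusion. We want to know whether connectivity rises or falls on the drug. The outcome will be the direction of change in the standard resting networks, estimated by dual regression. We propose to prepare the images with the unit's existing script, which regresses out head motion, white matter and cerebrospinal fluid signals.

Choice of preprocessing. Cleaning can determine the direction of a ketamine result when the outcome is a whole-brain set of Pearson correlations between nodes. There, significant changes are mostly increases after tissue or physiological regression, and mostly decreases once noise components from independent component analysis (ICA) are removed. Such an outcome would require parallel models without ICA, with ICA and with phase-randomised control regressors.

Our outcome comes from network dual regression, and we need only its direction. Under ketamine, that analysis gives decreases with or without ICA. The decreases are generally stronger and more widespread with ICA, but neither strength nor extent is part of our question. Whether the removed components contain artefact or neural activity therefore has no bearing on our choice.

Procedure. We will apply the existing script identically to the baseline and infusion periods, derive each participant's network maps, and compare periods with a paired test corrected for multiple comparisons. We will describe the cleaning in the methods and report the direction from this single pipeline.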